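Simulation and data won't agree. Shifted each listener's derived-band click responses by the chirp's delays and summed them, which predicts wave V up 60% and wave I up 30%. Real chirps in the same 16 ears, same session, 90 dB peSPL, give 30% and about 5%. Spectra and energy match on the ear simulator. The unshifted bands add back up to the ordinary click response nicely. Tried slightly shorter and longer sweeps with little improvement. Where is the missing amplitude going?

Most likely it is lost in the cochlear base. At 90 dB peSPL, low frequencies spread basally. A click delivers that drive together with the base's own frequencies, while a chirp staggers them, probably desynchronising the response. Wave I, being mostly basal, suffers most. Your simulation assumes bands shift without shrinking, which the unshifted sum doesn't test, and changing sweep length won't remove that spread.

To check:

- Record derived bands for the chirp itself, align them with the click bands, and integrate absolute amplitude over about 2 to 5 ms for wave I and 5 to 9 ms for V. Smaller basal responses support this explanation, while intact but mistimed ones implicate the delays.
- Repeat the comparison at 60 to 70 dB peSPL, with new derived bands. The gap should narrow.
- Remove chirp energy below about 1.5 kHz, leaving the rest unchanged. A larger wave I implicates the low frequencies.

If you must stay at 90, treat the prediction as an upper bound and avoid low-frequency emphasis, which increases the loss. Clicks will do nearly as well for wave I.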